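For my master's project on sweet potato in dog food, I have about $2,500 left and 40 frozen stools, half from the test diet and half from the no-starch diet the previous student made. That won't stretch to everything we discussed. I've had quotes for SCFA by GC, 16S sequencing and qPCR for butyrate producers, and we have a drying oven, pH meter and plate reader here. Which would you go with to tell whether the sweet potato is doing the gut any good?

I'd pay for SCFA by GC and do dry matter, pH and ammonia yourself. Together they show most directly whether sweet potato shifts fermentation from protein toward carbohydrate.

Before spending anything, find the previous student's recipe and stool records to see what replaced the starch. If it was a lot of glucose (dextrose) or another sugar, the controls may have had osmotic diarrhea, which can raise pH, lower SCFA and shift the microbiota, making sweet potato look good unfairly. That doesn't happen with every such diet, so check stool scores, intake and body weights. If it was meat or fat, you are also comparing protein or fat intakes. Check that both sets were collected and stored similarly, too.

Then work in this order, splitting the stools while frozen and mixing both diets within each batch:

- Dry about 2 g at 105°C to constant weight. If the controls are much wetter, talk to your supervisor before ordering assays, as new control samples may be the best use of the money. If they had diarrhea, these two diets can't show what sweet potato does, even on a dry matter basis. Try a control made with pregelatinized starch, piloted for stool quality.
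- Measure pH in a consistent slurry, such as 1 g in 9 mL of water.
- Send about 1 g, frozen and undried, for SCFA, including isobutyrate and isovalerate as markers of protein fermentation. Report per gram wet and dry, and as molar proportions.
- Measure ammonia with a colorimetric plate assay, which should cost a few hundred dollars at most.

Keep a spare aliquot at minus 80°C. If butyrate rises and money remains, qPCR is a reasonable follow-up, though it measures the capacity to make butyrate rather than production. I'd skip 16S unless community composition is central to your thesis, because a shift is hard to call good or bad.

Lower pH, more butyrate, and less ammonia and branched-chain acids, with well-formed stools on both diets, would support a more favorable fermentation pattern than on that control diet. That is the claim to make, since these tests can't prove better gut health. If the 40 stools include repeats from the same dogs, treat the dog as your replicate, and pool within dog and diet to save on GC.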